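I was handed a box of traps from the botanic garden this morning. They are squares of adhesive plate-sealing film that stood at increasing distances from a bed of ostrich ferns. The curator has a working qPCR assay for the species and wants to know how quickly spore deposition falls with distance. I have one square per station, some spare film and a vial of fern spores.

My instinct is to wash the spores off with acetone and dry the wash down, but that could leave me with no signal anywhere. Ethanol carries the same risk. I'll bead-beat the film itself in lysis buffer, folded loosely so the beads reach the glue. For fungi, that recovers about as much DNA as pipetting spores straight in. I can't assume ferns behave alike, so I'll first dry known doses onto spare film and compare them with film-free doses. If the adhesive stays intact and both amplify similarly, I'll start on the traps.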